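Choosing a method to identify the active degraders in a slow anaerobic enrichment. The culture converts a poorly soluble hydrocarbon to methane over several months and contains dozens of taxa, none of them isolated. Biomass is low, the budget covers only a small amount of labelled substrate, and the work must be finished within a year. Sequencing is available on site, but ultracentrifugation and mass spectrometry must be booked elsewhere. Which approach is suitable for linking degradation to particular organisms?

Genome-resolved metagenomics combined with metatranscriptomics is the best fit. It needs no label, uses the sequencing on site, and shows which organism expresses the enzyme that first attacks the hydrocarbon.

Set up at least three bottles with hydrocarbon and three without, using a 10 to 20% inoculum and supplying the substrate as a thin film or in an inert carrier such as heptamethylnonane. Harvest while methane production is rising, including the oil interface where degraders attach, and freeze immediately. Assemble genomes, then map rRNA-depleted reads to activation genes such as assA for alkanes, bssA for alkylbenzenes, or archaeal alkyl-coenzyme M reductases. Test RNA yield early, and fall back on gene-specific RT-qPCR if it is too low.

Spend the label on a few small parallel bottles, started at the same time with unlabelled controls and harvested at two or three stages of conversion, judged from each bottle's methane. If the substrate is a uniformly 13C-labelled long-chain alkane, allow up to twice the usual incubation, because labelled bottles may run weeks to months behind the controls. Protein stable isotope probing is the best confirmation if biomass allows, because it detects a few percent 13C incorporation and uses the same genomes. Book the mass spectrometry at the outset, leaving room for a late harvest.

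DNA stable isotope probing is preferable only when ample label and growth are available, since it needs roughly 20% enrichment and long incubations spread label to cross-feeders. If there are too few cells for proteomics, FISH with NanoSIMS can test one or two candidates directly.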